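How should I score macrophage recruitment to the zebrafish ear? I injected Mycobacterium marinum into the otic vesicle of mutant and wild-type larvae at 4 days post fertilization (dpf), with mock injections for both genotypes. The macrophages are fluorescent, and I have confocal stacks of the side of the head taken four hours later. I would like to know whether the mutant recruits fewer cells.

**Best answer:** Count the macrophages around the vesicle as well as those inside it. An interior count works at 3 dpf, but by 4 dpf the cells enter less readily and gather in the neighboring tissue. Stopping at the wall underestimates recruitment and could make your genotypes look alike.

First, use pilot wild types to plot macrophage density against distance from the wall. Draw a band out to where the infected and mock curves meet, and fix its width before comparing genotypes.

Next, record interior and band counts separately for each larva, and use their sum as your main outcome. For each genotype, subtract the mean mock sum from the mean infected sum to allow for resident cells and those attracted by the needle wound.

The evidence for this age effect is qualitative, and no band width has been validated. Film a few larvae from one to five hours after injection to confirm where cells collect, and check that your conclusion holds with a slightly narrower or wider band. If you prefer counting only the interior, repeat the injections at 3 dpf.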